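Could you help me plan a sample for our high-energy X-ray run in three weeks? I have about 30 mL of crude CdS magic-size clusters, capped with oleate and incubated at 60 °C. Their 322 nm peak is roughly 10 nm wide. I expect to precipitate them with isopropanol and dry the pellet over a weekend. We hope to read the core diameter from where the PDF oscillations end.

The largest ordered particles present determine where those oscillations end. Purifying oleate clusters can create quantum dots, which would inflate your diameter.

1. Start again, replacing oleic acid with phenylacetic acid in the cadmium precursor.
2. Wash sparingly, trying an aprotic antisolvent because alcohols can favor the 311 nm isomer.
3. Dry rapidly and regulate temperature until collection ends. Even solid clusters can switch to 311 nm at 15 °C.
4. Since success elsewhere has been uneven, verify that absorption neither shifts nor gains a long-wavelength shoulder after workup or exposure.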